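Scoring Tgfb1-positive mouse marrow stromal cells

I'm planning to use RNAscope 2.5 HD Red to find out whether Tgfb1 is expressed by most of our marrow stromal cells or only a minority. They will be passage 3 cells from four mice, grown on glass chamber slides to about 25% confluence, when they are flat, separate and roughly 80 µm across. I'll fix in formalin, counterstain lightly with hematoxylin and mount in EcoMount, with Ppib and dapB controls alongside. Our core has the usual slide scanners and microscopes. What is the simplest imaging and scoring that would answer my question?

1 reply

Start with what you need to see. Red RNAscope dots are around a micrometre across, and an ordinary 40x brightfield objective resolves about half that. Your cells are only a few micrometres thick, so a touch of fine focus covers their depth, and light hematoxylin shouldn't hide the signal. Fast Red does fluoresce, but confocal stacks would add little to a positive or negative call.

Assigning dots to cells could be awkward, since hematoxylin barely outlines thin cytoplasm. At 25% confluence, though, 80 µm cells have centres roughly 140 µm apart, so each nucleus should sit within its own patch of dots. A few doubtful ones at the edges won't justify a membrane stain. These are also whole cells, so you avoid the false negatives that come from sectioning away most of the RNA.

Background deserves a thought because each cell covers about 5,000 square micrometres, far more area for stray dots than a cell in a tissue section offers. Your dapB wells measure exactly that. If they show the usual zero or occasional single dot, a cutoff of four dots is comfortably clear of it, while strong Ppib across the cells tells you that negatives are believable.

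As for numbers, a 40x field about half a millimetre wide will hold around ten cells. Ten to fifteen fields therefore give you 100 cells and a margin of about ten percentage points. That easily separates 80% from 20%, and a result near 50% would simply mean that about half express it. Scanning thousands more would still leave you with four mice.

I'd use a standard brightfield microscope at 40x and score by eye. Step through a fixed grid, count 100 cells per mouse, and call a cell positive at four or more dots or an obvious cluster, scoring the controls identically. Report the four percentages separately. I'm confident that will answer the question for these passage 3 cultures in an afternoon.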